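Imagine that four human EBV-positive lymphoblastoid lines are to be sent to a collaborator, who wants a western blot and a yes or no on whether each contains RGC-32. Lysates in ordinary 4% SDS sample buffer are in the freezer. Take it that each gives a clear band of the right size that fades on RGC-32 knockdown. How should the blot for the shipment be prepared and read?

Start with what produces a band. In the unsaturated range, its signal is roughly S = N × P × f, where N is the number of cell equivalents loaded, P is the protein per cell, and f is the combined efficiency of extraction, loading, transfer and detection. A band is visible when S rises above background.

An empty lane is therefore ambiguous, because P may be zero or the product may simply be too small. This arises with RGC-32 in EBV-positive latency I cells, where plain SDS buffer can give nothing and adding 300 mM NaCl raises the signal enough to show a faint band.

A specific band has no such ambiguity. If S is above zero, P must be above zero, however poor f is. Here all four lysates give a band, and knockdown identifies it as RGC-32. The collaborator asks only about presence, so increasing f could darken the bands without changing any answer.

Run the existing lysates in their standard buffer with a loading control, and report all four lines as positive.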